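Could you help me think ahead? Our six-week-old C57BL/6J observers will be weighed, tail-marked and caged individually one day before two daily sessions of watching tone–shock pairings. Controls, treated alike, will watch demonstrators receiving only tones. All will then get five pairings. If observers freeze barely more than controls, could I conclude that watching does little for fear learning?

Your groups share a test, but also a particular lead-up to it, and physiological states can outlast whatever produced them. Yeast kept longer in slow continuous culture can survive later near-zero growth less well, for unexplained reasons, despite having reached nominal steady state.

Individual caging is your equivalent of that wait. It could narrow the gap, so you might dismiss a real benefit of watching. Your conclusion would cover only singly housed mice.

Isolation from 24 hours before observation weakens subsequent fear acquisition in C57BL/6J observers, though the evidence is limited and the cause unknown. Don't count on it to improve social motivation. House observers and controls in stable groups of about four, return them to those companions between sessions, and allow only about 15 minutes alone before conditioning.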